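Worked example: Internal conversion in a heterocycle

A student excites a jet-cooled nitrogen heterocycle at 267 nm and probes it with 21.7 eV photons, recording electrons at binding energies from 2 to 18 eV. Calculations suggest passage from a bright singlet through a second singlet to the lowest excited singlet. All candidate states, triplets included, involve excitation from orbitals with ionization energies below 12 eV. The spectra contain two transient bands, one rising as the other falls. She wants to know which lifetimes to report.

Three predicted states and two observed bands call for a brief check. A slow intermediate can go unseen when removing its excited electron leaves a cation state that the probe cannot reach. Here, however, the photons carry 21.7 eV, and the relevant cation states lie below about 12 eV. The estimate eKE ≈ E(probe) − [E(correlated cation) − E(excited state)] gives an electron kinetic energy of roughly 10 eV or more for every candidate. Ordinary geometry changes will not consume that margin, and the recorded window covers the expected bands. The standard analysis is appropriate.

1. Subtract the spectrum recorded with the probe arriving well before the pump. Identify any negative features from ground-state depletion so that they are not mistaken for excited-state decay.
2. Determine time zero and the instrument response from a cross-correlation measured under the same conditions.
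3. Assign the two bands by comparing them with calculated binding energies, and integrate each region separately.
4. Fit a sequential model. For a long-lived product, use A(t) = exp(−t/τ) and B(t) = 1 − exp(−t/τ) after time zero, each with its own amplitude and convolved with the instrument response. Include a product decay if the second band falls.
5. Check that the decay and rise times agree within uncertainty, which supports population transfer. Then refit with a shared constant.
6. Inspect the residuals and band shapes. A delayed rise or changing profile may indicate an overlapping intermediate, although vibrational relaxation can also reshape a band. Add a third state only if the data require it.

If two components suffice, the student should report τ with its uncertainty, together with the product's lifetime or a lower bound. Provided overlap is excluded, she can reasonably conclude that the middle state is bypassed or empties too quickly to accumulate. She needs no additional probe.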